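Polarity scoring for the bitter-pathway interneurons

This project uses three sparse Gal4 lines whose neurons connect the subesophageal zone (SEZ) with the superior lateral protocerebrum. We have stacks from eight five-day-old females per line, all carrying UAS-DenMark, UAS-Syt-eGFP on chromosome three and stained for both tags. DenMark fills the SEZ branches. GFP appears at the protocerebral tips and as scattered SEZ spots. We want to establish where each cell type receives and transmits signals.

1. Set up the reporter stock against w1118 flies, which have no Gal4. The reporter itself may label the SEZ green, making a dendrite appear to transmit however sparse the line is.
2. Dissect, stain and scan these offspring alongside all three lines under identical conditions. Include the primary antibodies, since leaving them out cannot test for unwanted GFP expression.
3. Inspect stacks from unrelated drivers with this stock, because spots that recur across cell types are probably background.
4. Make membrane-labeled single-cell clones and compare their branches with the spots section by section. A projection can create false overlap.
5. Score a spot, in either region, only if it follows a branch and stands clearly above the variation among controls there. Masking the whole SEZ could erase real terminals.
6. Retest borderline cases with tagged Bruchpilot-short, including flies without a driver, for an independent answer.

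Pending these results, write: "Labeling suggests SEZ input and protocerebral output. SEZ puncta were not interpreted because this reporter can label that region aberrantly." Evidence for the artifact is limited, and a blank SEZ in the controls clears our stock.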